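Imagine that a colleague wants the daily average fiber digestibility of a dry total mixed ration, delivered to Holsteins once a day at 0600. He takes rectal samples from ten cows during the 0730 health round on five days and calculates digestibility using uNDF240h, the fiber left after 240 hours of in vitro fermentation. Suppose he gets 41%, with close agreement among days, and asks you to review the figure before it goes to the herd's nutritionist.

His 41% may be too low. With this feeding routine, fecal uNDF240h can cycle daily, and samples taken 0–4 hours after feeding can underestimate fiber and protein digestibility. Agreement among days is no reassurance, because repeating an hour repeats its bias, as does adding cows. He should hold the figure, resample every 2 hours for 72 hours, and assay 24-hour composites for each cow. If he can come only once daily, he should use about 1400, 8 hours after feeding, and treat that hour as provisional in this herd.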